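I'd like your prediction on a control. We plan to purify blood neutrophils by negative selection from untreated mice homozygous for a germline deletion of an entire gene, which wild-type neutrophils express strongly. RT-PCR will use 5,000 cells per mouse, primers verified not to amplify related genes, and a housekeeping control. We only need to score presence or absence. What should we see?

The usual fear is a false band from a related gene, but your primer validation covers that. You are also describing a population from the portion that survives processing, which misleads when the lost members differ in what you measure. Vesicles fused inside droplets in oil, for example, lose some lipids preferentially and emerge with a different composition.

You may well lose a subset. Platelets often adhere to mouse neutrophils and reduce recovery, probably by dragging them out during selection, so people short of cells can deplete donor platelets first.

However, your lost and retained cells carry the same deletion, and neither can make the transcript. Even a poor harvest should far exceed 5,000 cells. Use untreated donors as planned, and expect the housekeeping product with no target band.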